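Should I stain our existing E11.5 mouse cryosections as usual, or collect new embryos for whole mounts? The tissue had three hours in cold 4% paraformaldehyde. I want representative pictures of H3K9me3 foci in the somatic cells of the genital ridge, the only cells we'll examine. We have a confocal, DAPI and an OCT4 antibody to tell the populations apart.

This resembles a risky design, in which one cell type's staining is trusted to validate another's, although processing may affect them unequally. At this very stage, routine fixation can make germ cells seem to lack H3K9me3 while their neighbours stain well. Anyone assessing those germ cells needs to post-fix for 30 minutes at 37 °C and confirm in nuclear spreads.

For that error to arise, though, a conclusion has to rest on germ cell signal. Yours concerns only somatic nuclei, which stain normally with routine fixation. Use the sections that you have. Wash, block, incubate overnight at 4 °C with both primary antibodies, and photograph the OCT4-negative nuclei.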